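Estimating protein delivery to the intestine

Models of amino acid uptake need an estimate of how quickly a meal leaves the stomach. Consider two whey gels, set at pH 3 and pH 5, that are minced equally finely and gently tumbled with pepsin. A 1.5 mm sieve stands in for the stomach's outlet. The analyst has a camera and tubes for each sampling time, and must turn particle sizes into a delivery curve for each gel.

Most analysts would first dilute the particles and size them individually. However, sticky pH 3 mince can form clumps that outlast tumbling and stay on the sieve while pH 5 mince passes, so the model would deliver its protein too early. Instead, photograph gently poured digesta immediately and undiluted. Treat each clump as one object, calculate d = 2√(area/π), and find the share of area in objects above 1.5 mm. Disperse only afterwards, for comparison. This approach is unvalidated, so check it against nitrogen passage before fitting delivery curves.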